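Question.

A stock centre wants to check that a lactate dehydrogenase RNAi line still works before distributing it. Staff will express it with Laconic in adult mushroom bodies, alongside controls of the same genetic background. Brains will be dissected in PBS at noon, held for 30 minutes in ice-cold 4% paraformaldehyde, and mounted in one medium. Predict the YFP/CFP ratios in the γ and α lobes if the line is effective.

Model answer. Strain differences might seem a confound, but the controls share the line's background.

More important is that a fleeting quantity will be read from dead, preserved material. This can succeed when detection depends on a feature more stable than the specimen as a whole. Spiders stored for years in strong ethanol can still provide RNA sequences, probably because dehydration protects enough fragments.

Here the lasting feature is possibly the sensor's conformation. Someone who expected fixation to equalise the ratios would dismiss a usable test of the stock.

Laconic retains relative resting differences after this brief cold fixation, so live imaging is not required. An effective line should raise YFP/CFP in the enzyme-rich γ lobes, indicating a smaller lactate pool, and leave the α lobes unchanged. Staff should score the lobes separately, with one value per brain for each. They should also fix brains bathed in 40 mM lactate or PBS alone, and see a lower ratio with lactate before rejecting any line as inactive.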